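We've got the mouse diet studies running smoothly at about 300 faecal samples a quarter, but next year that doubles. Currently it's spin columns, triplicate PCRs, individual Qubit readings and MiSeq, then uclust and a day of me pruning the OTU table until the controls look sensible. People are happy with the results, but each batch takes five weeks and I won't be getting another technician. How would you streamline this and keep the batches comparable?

I would move to plate-based extraction, single PCRs and a fixed, scripted analysis, then validate the whole change once against your current method before the volume doubles.

Start with the analysis, because pruning by hand costs a day and treats each batch differently. Uclust can leave hundreds of spurious OTUs, and pruning until a mock looks right can also remove real rare gut taxa. Replace uclust with DADA2, which usually leaves far fewer artefacts, run through QIIME 2 or nf-core/ampliseq, with software versions, trimming and reference database locked. Learn errors per run, then merge the tables, since ASVs from the same region compare directly. Keep any abundance filter mild and fixed, checking once what it removes from faecal samples. Set pass criteria in advance, such as 10,000 reads per sample, all mock members recovered and blanks far below sample depth. Accept a few tiny extras in the mock, and if it stays several-fold too rich, check for missed chimeras and contamination. Reprocess your old raw reads the same way.

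At the bench, drop to one 25 microlitre PCR at about 25 cycles, as triplicates add little for faecal DNA. Switch to 96-well bead beating and magnetic bead extraction, ideally on a KingFisher or similar. Without that budget, 96-well silica plates still save a lot of handling. Replace individual Qubit readings with normalisation plates such as SequalPrep, or use a PicoGreen plate assay if you need concentrations. With enough dual indexes, two MiSeq v3 runs of about 300 samples each should give ample depth. If hands-on time is still limiting, outsource library preparation and sequencing.

For comparability, put an extraction blank, a mock and an aliquot of one large homogenised faecal pool on every plate. Make enough pool now to last several years at minus 80. Randomise diets and cages across plates, so that plate effects cannot pass for diet effects, and seal carefully during bead beating to limit leakage between wells.

Before switching, run about 48 archived samples spanning your diets through both workflows. Extraction is the bench change most likely to shift the profiles, so check that diet effects keep their direction and size. If they do not, keep your existing lysis and chemistry in plate format. Finish ongoing studies on the old bench protocol and start new ones on the new.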